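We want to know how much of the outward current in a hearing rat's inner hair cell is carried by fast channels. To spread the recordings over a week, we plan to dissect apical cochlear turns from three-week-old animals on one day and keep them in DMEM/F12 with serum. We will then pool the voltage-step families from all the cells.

Start from what maintains these currents. Hair bundles normally sit in low-calcium endolymph, where some transducer channels stay open at rest. Their depolarising current keeps the cell mature. DMEM/F12 contains about 1.1 mM calcium, which closes most of those channels, so surviving cells should regress.

Gerbil cells remain recordable for at least eight days, but lose fast BK current by about day 5 and regain the immature inward rectifier I_K1, about 100 pA by day 8. Pooling days would therefore underestimate the fast fraction.

The remedy follows from the cause. Restore resting transduction by buffering free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking the result in your medium. This helps preserve BK current.

Because BK opens first, timing separates the components. Step from −84 to −25 mV and read BK at 0.7–1 ms. Subtract that from the current at 160 ms to obtain the slow component.

The gerbil evidence is thin and rats may differ. Analyse each day separately, and take your reference fraction from fresh tissue.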